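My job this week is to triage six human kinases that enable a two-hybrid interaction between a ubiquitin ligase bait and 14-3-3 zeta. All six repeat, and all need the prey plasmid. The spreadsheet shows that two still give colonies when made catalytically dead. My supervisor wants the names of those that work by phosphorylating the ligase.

The prey is a 14-3-3, which binds many kinases. Those two could be bridging the partners, producing growth that hides a real phosphorylation effect, so I will keep them as undetermined.

I will test all six in mammalian cells against their dead forms and empty vector, at matched expression. I need phosphoprotein stain over total protein for the immunoprecipitated ligase, and bound ligase over input in a 14-3-3 pull-down. Any active kinase raising both above both controls, beyond replicate variation, becomes a candidate, whatever its mutant did on plates.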